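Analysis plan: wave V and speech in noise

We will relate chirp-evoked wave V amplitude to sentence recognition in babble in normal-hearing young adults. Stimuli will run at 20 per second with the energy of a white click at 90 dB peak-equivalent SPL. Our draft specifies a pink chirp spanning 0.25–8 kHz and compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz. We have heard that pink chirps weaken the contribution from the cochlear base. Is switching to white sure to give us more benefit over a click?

Yes, for these listeners and settings. Both spectra enlarge the response from below 0.5 kHz by about 40% over their matched clicks. Pink also cuts basal contributions by as much as a third, whereas white leaves the higher bands nearly intact and gives the greater wave V gain. A pink chirp would therefore underrepresent the base in the amplitude we compare with speech scores. We will keep the delay curve and energy, flatten the spectrum, and record a white click of equal energy as the reference. White-chirp wave V amplitude will be our predictor.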